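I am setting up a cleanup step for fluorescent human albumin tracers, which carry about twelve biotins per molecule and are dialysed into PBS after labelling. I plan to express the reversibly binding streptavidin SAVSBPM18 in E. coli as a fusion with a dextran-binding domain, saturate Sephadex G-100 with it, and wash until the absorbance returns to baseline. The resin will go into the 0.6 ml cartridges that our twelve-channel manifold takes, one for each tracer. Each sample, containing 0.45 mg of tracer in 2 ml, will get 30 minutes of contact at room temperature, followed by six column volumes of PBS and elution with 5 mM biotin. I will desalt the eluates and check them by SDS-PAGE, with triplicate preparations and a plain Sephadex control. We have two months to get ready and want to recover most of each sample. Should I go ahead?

Recovering most of each sample requires 0.6 ml of resin to hold 0.45 mg of albumin, or about 7 nmol. That is a working capacity of at least 0.75 mg per ml, and I doubt this support will provide it. Streptavidin is a tetramer, and with four dextran-binding domains attached it will probably be too large to enter most of Sephadex G-100. Saturating the resin may therefore coat little more than the bead surfaces. Each albumin also carries twelve biotins and could occupy several of the available sites. I cannot give an exact capacity, but the risk is a clean eluate with much of your tracer lost in the flow-through.

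Longer contact would not help once those sites were full, nor would loading more fusion protein. A much larger bed could, but your manifold fixes the volume, and splitting samples over repeated runs would sacrifice its convenience. The plain Sephadex control would only reveal nonspecific binding.

The other steps concern me less. Dialysis should remove most competing free biotin. Multiple attachments may slow elution, but 5 mM biotin is a large excess and should prevent rebinding to this reversible mutant. Those same attachments should keep the tracer in place through six column volumes of washing, and desalting will remove most of the eluting biotin.

I would change the support before going ahead. Express SAVSBPM18 without the dextran-binding domain and couple it to NHS-activated 4% agarose at about 5 mg per ml, where the pores admit both proteins. Each cartridge would then contain roughly 45 nmol of tetramer, leaving a useful margin for inactive sites. Within the first month, run one full 0.45 mg sample through a cartridge and measure fluorescence in the load, flow-through, washes and desalted eluate, preparing the remaining cartridges once you recover about 80% or more.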